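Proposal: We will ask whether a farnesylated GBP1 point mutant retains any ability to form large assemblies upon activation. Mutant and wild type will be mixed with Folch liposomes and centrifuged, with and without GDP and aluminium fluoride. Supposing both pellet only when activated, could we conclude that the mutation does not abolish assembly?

Review: One might fear that the mutant is simply insoluble, but then it would also pellet unactivated. More interesting is that two products share one readout. An anchored protein may gather on a membrane or around its own anchors, and both forms sediment. With Folch, GBP1 can make mostly free discs and stacks despite the negative charge. Findings vary between labs, so check this if you ever claim membrane binding.

That ambiguity misleads only when the conclusion depends on which product formed. You ask about large assemblies of any kind, and polymers qualify just as coats do. Even entirely bare vesicles would leave your answer unchanged. Keep the Folch, compare pellets and supernatants as planned, and report that outcome as retained activation-dependent assembly.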